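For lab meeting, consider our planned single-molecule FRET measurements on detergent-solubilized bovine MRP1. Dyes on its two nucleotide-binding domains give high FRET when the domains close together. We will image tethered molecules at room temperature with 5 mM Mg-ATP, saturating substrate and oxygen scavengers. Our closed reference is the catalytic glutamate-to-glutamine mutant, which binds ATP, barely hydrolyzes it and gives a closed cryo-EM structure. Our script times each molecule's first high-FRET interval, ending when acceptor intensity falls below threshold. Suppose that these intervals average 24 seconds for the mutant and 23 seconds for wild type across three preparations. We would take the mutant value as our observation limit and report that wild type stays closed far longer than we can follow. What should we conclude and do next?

What does the script need to see to write down 23 seconds? It needs a bright acceptor to become dim. That happens when the domains separate, but also when either dye bleaches or blinks. Calling 24 seconds our observation limit assumes that the mutant's intervals end through dye failure, and we haven't measured that.

The match does look like bleaching, since the same dyes under the same laser should last equally long. But could both proteins really open at this rate? The mutation slows hydrolysis, which need not prevent reopening with ATP intact. And if wild type hydrolyzes quickly, then waits for a slow separation of the domains, a similar conformational step could set both lifetimes.

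Does the closed structure exclude that? It tells us which state is well populated, but not how long each visit lasts. A molecule that closes for 24 seconds and opens for two is closed over ninety percent of the time and could easily give that structure. Agreement across three preparations argues against a bad batch, but fits either explanation. Timing only the first interval could miss its beginning, although for roughly exponential dwells that barely changes the mean. The greater cost is that we discard what happens next.

That is where the explanations part. After real opening, the donor should brighten, some acceptor signal may remain, and high FRET should return, given all that ATP. Acceptor bleaching also brightens the donor, but nothing returns. Blinking can mimic a return, so the cleanest distinction is whether the acceptor still responds to its own laser during the drop.

So I wouldn't report that wild type stays closed longer than we can follow. I can't tell which explanation holds, and we risk dismissing the actual closed lifetime as an artifact. Let's record full traces of both proteins with interleaved direct acceptor excitation, counting drops with both dyes alive as openings and treating dye loss as censored. If openings dominate, we have measured a lifetime, and only if dye loss dominates should we report a lower bound.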